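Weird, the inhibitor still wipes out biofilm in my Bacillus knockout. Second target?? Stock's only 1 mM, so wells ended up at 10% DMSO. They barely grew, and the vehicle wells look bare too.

It's almost certainly the DMSO. At 10% it badly inhibits Bacillus growth, and bare vehicle wells mean you lose the biofilm without any inhibitor, so this run says nothing about a second target.

Your wells were presumably at 100 µM, so make a 20 mM stock from solid to get the same dose at 0.5% DMSO, and check that it stays dissolved in medium. If you only have the 1 mM stock, test up to 10 µM at 1% DMSO, or dry down an aliquot and redissolve it in a smaller volume, provided the compound is stable and nonvolatile.

Next time, run parent and knockout side by side with untreated wells, vehicle wells and a dose series, keeping DMSO identical across doses. Add a few wells of 0.25, 0.5, 1 and 2% DMSO alone to find what each strain tolerates, and measure growth in resuspended duplicate wells.

Look at the untreated knockout first. If it makes little biofilm anyway, there's nothing for the inhibitor to remove, and the comparison can't reveal another target. If it makes a decent biofilm that survives vehicle but disappears with inhibitor while growth stays normal, a second target becomes worth pursuing.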